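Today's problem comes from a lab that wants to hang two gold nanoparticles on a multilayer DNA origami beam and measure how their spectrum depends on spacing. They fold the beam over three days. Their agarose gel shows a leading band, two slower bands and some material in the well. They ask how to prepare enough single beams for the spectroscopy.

Fix the anneal first, because clustered beams bring extra particles together. Even complex origami can fold in one to four hours, and further warmth seems mainly to add multimers. So watch it fold. Denature the mixture at 67 °C, then record light scattering while cooling one degree every half hour. Large rises mark your window, possibly above 60 °C, and the time to plateau sets each dwell. For production, denature, visit only those temperatures, and chill quickly. Few designs have been tested, so confirm monomers by gel and imaging before adding gold.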